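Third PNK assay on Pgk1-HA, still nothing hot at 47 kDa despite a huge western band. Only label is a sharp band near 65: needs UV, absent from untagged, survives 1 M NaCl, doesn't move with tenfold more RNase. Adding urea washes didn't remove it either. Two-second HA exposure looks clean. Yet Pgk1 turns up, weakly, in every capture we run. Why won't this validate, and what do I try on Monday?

It may already be validating. My best bet is that the 65 kDa band is a minor, covalently modified form of Pgk1-HA, perhaps carrying SUMO or ubiquitin, that accounts for the label. That would fit its tag dependence, its resistance to salt and urea and the weak capture, and a two-second exposure could easily miss it. A stubborn partner protein comes next, then Pgk1 attached to an RNase-resistant RNA.

On Monday, reprobe your membrane, cover the 47 kDa band and expose for minutes, looking for HA at 65 that overlays the label and is absent from untagged. If it's also there without UV, crosslinked RNA doesn't explain the shift. Then heat fresh crosslinked lysate in 1% SDS, dilute tenfold into Triton buffer and repeat the IP, with protease inhibitors and 20 mM NEM at lysis to preserve conjugates. A partner should disappear, while covalent Pgk1 species should stay. Include a no-PNK lane to exclude protein phosphorylation, and a Benzonase-treated one (after washing, with magnesium), where a drop towards 47 would indicate resistant RNA.

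The decisive follow-up is a bigger tag, since Pgk1-GFP should move the hot band up about 25 kDa if it contains Pgk1. If it moves, try Ulp1 or USP2 on the beads to identify the modification. If it stays put, send that region for mass spectrometry alongside the untagged control. Pgk1's weak capture could then simply reflect its abundance.

Score each band's label against its own unsaturated HA signal. Before reporting a subpopulation, check that the 65 kDa form doesn't accumulate as lysate stands, though cleavage is unlikely for a slower band. The 47 kDa form may still bind RNA that crosslinks or labels poorly.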